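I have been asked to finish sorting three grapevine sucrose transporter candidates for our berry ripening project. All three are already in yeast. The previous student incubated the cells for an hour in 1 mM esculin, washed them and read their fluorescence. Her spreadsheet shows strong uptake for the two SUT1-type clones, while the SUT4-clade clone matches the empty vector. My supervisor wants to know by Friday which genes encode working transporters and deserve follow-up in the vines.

I can accept the first two provisionally, but I cannot reject the third. SUT4 proteins tend to have low affinity, and uptake follows v/Vmax = S/(Km + S). If its Km were 8 mM, it would run at only 11% of maximum in 1 mM substrate. With a modest maximum, that could vanish entirely into background. The bright SUT1 clones do not rule this out.

I will repeat with 8 mM esculin in 25 mM phosphate at pH 5, adding 1, 2 and 4 mM for comparison. Each concentration needs its own empty vector, and I must check that everything stays dissolved. Pellets get 200 µL and shake for 60 minutes at 30 °C. After two washes, I will read at 367 nm excitation and 454 nm emission and divide by OD600.

Any uptake should fall more with 20 mM sucrose than with glucose or sorbitol.

These conditions come from potato SUT4, and results elsewhere are mixed, so I need reproducible separation with our own clone. If none appears, I will try radiolabelled sucrose before crossing it off.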